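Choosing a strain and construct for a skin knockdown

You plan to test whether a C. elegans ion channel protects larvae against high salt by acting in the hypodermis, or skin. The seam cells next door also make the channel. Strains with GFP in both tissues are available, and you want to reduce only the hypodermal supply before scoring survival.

Most people reach for the native dpy-7 promoter and an RNA-transport mutant. That promoter works weakly in dividing seam cells, so express your hairpin RNA from hypodermis-only dpy-7syn1, starting in ordinary worms. In C. elegans, a hypodermal GFP hairpin strongly silences local GFP while the seam marker scm::GFP stays bright.

Spread varies between laboratories, and sparing of endogenous genes is unproven. Try a GFP hairpin first, comparing both tissues in carriers and non-carriers. If the seam dims, retest in import-defective sid-1 mutants. If only the hypodermis dims, target the channel, confirm its seam transcripts are undiminished, and score survival.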